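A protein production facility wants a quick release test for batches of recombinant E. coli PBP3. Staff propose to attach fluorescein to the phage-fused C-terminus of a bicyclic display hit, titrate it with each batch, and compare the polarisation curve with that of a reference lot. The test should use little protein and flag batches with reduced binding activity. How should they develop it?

Make both the N-terminally and C-terminally labelled peptides, and compare them on the reference lot before setting any release limit.

Question 1. Why is the proposed conjugate insufficient on its own?

Tolerating phage at one end does not show that a peptide will work with a dye there. A bicycle can give micromolar binding with C-terminal fluorescein and low nanomolar binding with N-terminal fluorescein, a difference of roughly a hundredfold or more. With only one PBP3-binding peptide to go on, nobody can promise that either end will suit a new hit. A tracer weakened that much would consume about a hundred times more protein, and its incomplete curves could make good material look inactive.

Question 2. How should staff select the tracer?

They should first prepare one dilution series of reference protein and test both conjugates at the same low concentration, in the same buffer and at the same temperature. Next, they should fit both curves. They should then measure the unlabelled peptide by surface plasmon resonance, requiring good fits after reference subtraction and agreement between independent repeats. A conjugate that roughly matches a tight unlabelled affinity is suitable, whichever end carries the dye. If both conjugates are far weaker than the unlabelled peptide, the label needs redesigning. If all three forms are weak, another hit is needed.

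Question 3. How does that choice become a release test?

Staff should fix the tracer lot and assay conditions, then repeat the reference titration on several days to establish normal variation in its midpoint and plateau. Each new batch is run beside the reference at matched total protein concentrations. With a validated tracer, a shift towards higher concentrations points to reduced binding activity. They should release batches within the established limits and hold the others for investigation.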